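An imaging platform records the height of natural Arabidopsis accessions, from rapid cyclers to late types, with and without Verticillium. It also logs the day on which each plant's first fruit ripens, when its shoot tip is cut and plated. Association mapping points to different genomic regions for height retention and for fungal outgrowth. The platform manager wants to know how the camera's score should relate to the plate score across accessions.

Both scores can vary with development time, whichever loci they map to. Standardise relative height H, colonisation C and control days to maturity D. Regression gives H = aD + e and C = bD + f, where a = r(H,D), b = r(C,D), and both residuals are uncorrelated with D. Multiplying and averaging yields r(H,C) = ab + cov(e,f).

Even unrelated residuals therefore leave the correlation ab. If late accessions retain less height and carry less fungus, ab is positive, and better-looking accessions tend to be more colonised. Estimate a and b in this panel before predicting zero, since their signs may differ between populations.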